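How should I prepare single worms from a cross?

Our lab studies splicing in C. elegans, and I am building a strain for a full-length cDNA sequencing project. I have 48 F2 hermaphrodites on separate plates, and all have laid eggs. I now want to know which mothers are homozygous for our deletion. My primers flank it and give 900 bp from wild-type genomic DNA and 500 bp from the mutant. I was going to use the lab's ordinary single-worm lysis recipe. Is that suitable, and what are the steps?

Best answer:

Genotyping bands arise when detergent and proteinase K open the worm and free its chromosomal DNA, and PCR then copies the stretch between your primers. Each allele gives a product of its own length.

That warm digestion is a problem when you want to purify intact RNA. It can leave RNA substantially degraded with no drop in yield, even if shearing and a column follow, so for that job you bead-mill intact worms with no predigestion. Your template, however, is genomic DNA, which comes through digestion perfectly well for PCR. Use the ordinary recipe.

1. Make lysis buffer containing 50 mM KCl, 10 mM Tris at pH 8.3, 2.5 mM magnesium chloride, 0.45% NP-40 and 0.45% Tween 20. Add proteinase K to 0.1 mg/mL just before use.
2. Pick each mother into 5 µL of buffer in a PCR tube labeled to match her plate. Check under the microscope that she went in.
3. Freeze the tubes at −80°C for at least 10 minutes.
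4. Incubate at 60°C for 60 minutes, then at 95°C for 15 minutes. The second incubation inactivates the protease, which would otherwise attack your polymerase.
5. Use 1 µL of lysate in a 25 µL PCR of about 35 cycles, allowing enough extension time for 900 bp. Include a wild-type worm, a no-template control and, if available, a known heterozygote.
6. Run the products on a 1.5% agarose gel. A lone 900 bp band indicates wild type, both bands indicate a heterozygote, and a lone 500 bp band indicates a homozygous deletion.
7. Confirm each candidate by testing several offspring, since the shorter product can outcompete the longer one in a heterozygote.

Your eventual RNA samples will come from living descendants on the plates, so digesting the mothers has no effect on them.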